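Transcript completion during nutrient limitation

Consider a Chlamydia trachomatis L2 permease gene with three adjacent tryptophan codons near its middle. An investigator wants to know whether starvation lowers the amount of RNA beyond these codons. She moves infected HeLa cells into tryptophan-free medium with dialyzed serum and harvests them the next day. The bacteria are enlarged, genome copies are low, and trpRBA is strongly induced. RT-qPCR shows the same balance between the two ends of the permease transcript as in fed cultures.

These data support only the statement that no polarity was detected under medium-only limitation. Withdrawal can induce trpRBA about 100-fold and cause persistence while leaving even ytgCR, a responsive gene, unpolarized. Residual host tryptophan probably keeps enough tRNA charged, although this explanation is inferred and the evidence covers just one gene.

An interpretable negative requires harsher treatment and a control for polarity itself. Apply 120 µM indolmycin from 8 to 28 hours after infection to block tRNA charging. Use tryptophan-free medium, because tryptophan competes with the drug. Include replete cultures and tryptophan-free cultures with vehicle, and confirm with titrated interferon-gamma.

Using primers of 95–105% efficiency, amplify regions on either side of the codons and calculate the 3′:5′ ratio as 2^(Ct5′ − Ct3′). Before interpreting it, require a fall in ytgD:ytgA relative to controls, where ytgD is already at least fivefold lower. Retain the indolmycin arm, since polarity across an operon does not guarantee polarity within a gene. Check specificity with similarly spaced amplicons in groEL_1 and ompA. The permease may still show nothing, as consecutive tryptophan codons do not always produce polarity.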